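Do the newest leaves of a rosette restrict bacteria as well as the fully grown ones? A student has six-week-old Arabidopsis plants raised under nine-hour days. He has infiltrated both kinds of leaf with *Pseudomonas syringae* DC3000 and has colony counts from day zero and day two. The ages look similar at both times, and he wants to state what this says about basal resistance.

Consider how a count arises. In a simple model, final log₁₀ density equals S + G − fR. Here S is starting log density, G is unrestricted growth, R is resistance, and f is the fraction of resistance the bacterium leaves working. If S and G match across ages, the young-minus-mature difference is

D = f × (R_mature − R_young).

Thus D approaches zero when either the resistances match or f is small. DC3000 may well make f small, probably through coronatine suppressing salicylic acid defenses. Separating these explanations requires a larger f, which an existing coronatine-deficient mutant should provide.

He should infiltrate mutant and parent separately at OD600 0.0002 in 10 mM MgCl₂, using still-dividing and full-sized leaves of the same plants. After confirming equal starting counts, he should take eight four-disc samples per combination at 48 hours, in three independent experiments, then estimate each D with a confidence interval and test the age × strain interaction.

Positive D for the mutant alone reveals hidden resistance in mature leaves. Laboratories disagree on this pattern, so he must test the prediction himself.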